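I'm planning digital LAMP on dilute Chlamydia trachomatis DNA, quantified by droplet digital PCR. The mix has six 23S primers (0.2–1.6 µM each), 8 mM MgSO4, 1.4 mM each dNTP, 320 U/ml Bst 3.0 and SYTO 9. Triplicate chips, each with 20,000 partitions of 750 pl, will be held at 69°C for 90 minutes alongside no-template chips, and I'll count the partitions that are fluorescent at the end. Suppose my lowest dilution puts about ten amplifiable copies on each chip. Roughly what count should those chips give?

Let's put the target and its competition side by side. Our 20,000 partitions of 750 pl hold 15 µl. Ten copies will almost never share a partition, so we expect about ten true positives, give or take three from sampling. That is just 0.05% of the chip.

Meanwhile, every partition contains roughly 700 million molecules of each 1.6 µM inner primer, plus the other four primers. Bst 3.0 is very active and prone to template-independent amplification, and 8 mM magnesium helps it extend briefly paired primers. SYTO 9 reports any resulting double-stranded DNA. Only one empty partition in 2,000 has to ignite to double our count, and 1% would add 200.

Could timing protect us? A real copy should usually light its partition within roughly 10 to 30 minutes, so we are allowing another hour in which we mostly collect background. Bulk no-template reactions with this enzyme can turn positive well within an hour, and our chip holds a comparable volume. Partitioning confines each false start, and 69°C discourages some mispairing, but neither stops slower events from emerging across the chip. Brightness won't reliably separate them either, because true and false reactions both run toward a reagent-limited plateau. The no-template chips will reveal the problem, but subtracting a background of 400 brings counting noise of about 20, already twice our signal.

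We should therefore expect far more than ten positives, as a rough estimate hundreds and possibly thousands, with similar counts on the no-template chips. The exact number depends on the primers and has to be measured. To recover the ten, we should image in real time and choose a cutoff before the blanks begin rising, ideally adding partition melt curves or a sequence-specific probe. Bst 2.0, at its own optimal temperature, is also worth comparing.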